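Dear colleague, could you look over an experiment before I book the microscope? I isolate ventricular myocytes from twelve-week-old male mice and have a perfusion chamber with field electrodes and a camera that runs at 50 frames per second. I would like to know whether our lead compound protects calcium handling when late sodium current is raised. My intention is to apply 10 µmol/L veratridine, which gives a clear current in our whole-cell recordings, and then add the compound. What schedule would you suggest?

Calcium recordings from intact, paced myocytes respond to far less veratridine than you need for a clear clamp current. Around 20 nmol/L can bring on transients between stimuli within minutes. The likely reason is that slightly longer depolarizations add sodium beat after beat, and the exchanger then favors calcium loading. Your pipette and amplifier suppress that buildup. At 10 µmol/L, expect irreversible hypercontracture with nothing left to protect. Here is what I would do.

1. Incubate with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. Stimulate at 1 Hz, roughly 10% over threshold, and keep the light low. Your camera exceeds the necessary 20 Hz. Reject cells that are unstable or already firing on their own.

2. Devote the first session to finding the concentration, because everything else depends on it. Begin at 20 nmol/L and count unstimulated peaks. Reduce it if cells progressively shorten, or increase it slightly if none appear. Settle where events persist and cells last the full schedule. The starting value has narrow support and no dose-response curve behind it, so recheck whenever temperature, bath calcium, or pacing changes.

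3. Follow each cell through control solution, veratridine, veratridine with your compound, and back to veratridine. Allow more than two minutes per treatment.

4. Capture the closing 50 seconds of each period continuously, along with stimulus times, and tally the peaks that lack a stimulus.

5. From these paired counts, calculate suppression as 1 − (mean with both agents)/(mean with veratridine only). A rebound in the last period argues against rundown.

6. Verify that 50 µmol/L lidocaine reduces events, and check your compound by itself on normal transients.

Save your patch rig for the mechanism. Selectivity requires its own measurements of late current, peak current, and sodium/calcium exchange.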